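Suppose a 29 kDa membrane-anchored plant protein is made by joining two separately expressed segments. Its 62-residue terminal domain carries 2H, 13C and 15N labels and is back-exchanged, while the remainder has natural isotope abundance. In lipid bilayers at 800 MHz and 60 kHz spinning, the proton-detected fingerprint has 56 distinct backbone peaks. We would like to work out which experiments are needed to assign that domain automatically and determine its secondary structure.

The conventional approach links residues by matching carbons across six 3D spectra, and its weakness is that only a shared amide position says which carbons belong together. Whether that matters follows from counting.

With n observed amides and a probability p that any two coincide, each has about (n−1)p overlapping partners. Each overlap permits false carbon groupings, and the number of accidental carbon matches also rises with n. Near 280 labeled residues, these ambiguities can leave most of a chain unassigned. One then plans for a 4D pair that records CO and CA jointly, or a 3D pair that links nitrogens.

Here, however, only 62 residues are labeled. The rest of the mass contributes essentially no peaks, and 56 distinct signals cover nearly the entire domain. The amides identify their carbons unambiguously, so the conventional approach is the right one. Its steps follow from what a link requires.

1. Each amide needs its own CA, CO and CB shifts. Measure (H)CANH first, estimate the remaining times from brief trials, and continue with (H)CO(CA)NH and (H)(CA)CB(CA)NH.

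2. Each also needs its predecessor's shifts, which come from (H)(CO)CA(CO)NH, (H)CONH and (H)(CA)CB(CA)(CO)NH. Amide B follows amide A when B's preceding carbons equal A's own.

3. Measured equality is approximate. With the six experiments defined in FLYA's library, permit deviations of 0.4 ppm for heteronuclei and 0.07 ppm for protons, and restrict assignment to the labeled segment.

4. The search is stochastic, so run it ten times with a population of 50 and 15,000 iterations, and require at least 80% agreement. Score only stretches of at least two residues with two or more assigned backbone atoms apiece.

5. Agreement measures reproducibility, so examine every stretch in the spectra. Once reruns with subsets of the peak lists show coverage leveling off, close the remaining gaps manually wherever signals exist.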